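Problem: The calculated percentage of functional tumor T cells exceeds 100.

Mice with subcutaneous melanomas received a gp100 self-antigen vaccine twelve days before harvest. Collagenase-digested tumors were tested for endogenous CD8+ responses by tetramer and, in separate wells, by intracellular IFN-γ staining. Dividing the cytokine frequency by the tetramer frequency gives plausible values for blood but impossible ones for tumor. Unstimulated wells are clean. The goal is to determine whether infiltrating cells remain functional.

Cause: The two assays have different detection thresholds, so cytokine producers need not be a subset of tetramer binders. Low receptor density or affinity probably prevents staining of some infiltrating cells that saturating peptide can still activate. These cells may nevertheless be badly impaired.

Remedy:

1. Remove the functional percentage from the analysis, including values under 100. Plot both background-corrected frequencies.
2. Use tetramer ÷ IFN-γ only to describe detection. A result below one that is confined to tumor, with blood close to one, suggests missed binders.
3. Test sensitivity with a tenfold peptide series reaching a plateau. Normalize to the highest concentration and look for weaker tumor responses midway down.
4. Gate on producers and compare IFN-γ fluorescence, TNF-α and CD107a between tumor, blood and spleen.
5. Put spleen through the same collagenase treatment to expose processing damage, and stain unstimulated cells for surface T cell receptor.

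Limits: The discrepancy alone cannot separate density from affinity. Its generality is uncertain, so repeat the paired assays whenever the antigen or harvest day changes.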